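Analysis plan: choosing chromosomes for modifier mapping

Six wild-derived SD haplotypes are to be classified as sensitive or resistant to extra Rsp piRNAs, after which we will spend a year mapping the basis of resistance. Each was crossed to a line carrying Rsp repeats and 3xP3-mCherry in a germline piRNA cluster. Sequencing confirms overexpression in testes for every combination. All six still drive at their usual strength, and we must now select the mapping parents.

No haplotype will be called resistant until it has been tested against an insertion lacking mCherry. A strong promoter may change how cluster transcripts are made or routed, so the RNAs appear in libraries without functioning. All six crosses share that promoter, and we could spend the year mapping resistance that does not exist. Such interference is known from only one construct in one cluster, and its mechanism is untested. The following steps will show whether it applies here.

1. We will first remove the marker. If loxP sites flank it, we will introduce Cre, collect mCherry-negative chromosomes and segregate Cre away. Otherwise, we will delete it by editing or rebuild the allele. PCR must show that the marker is absent and the repeats remain.

2. Each haplotype will be retested with parental, marked and unmarked chromosomes on a uniform background. We will sequence testis small RNAs, including those of the host cluster. An unmarked empty insertion will control for disturbing that cluster.

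3. At least ten fathers per combination will be scored as D/(D + wN). Here D and N are driver and non-driver progeny, and w is their ratio from heterozygous mothers, which measures viability without sperm killing.

4. We will seek agreement by increasing RNAs from the native Rsp array. Kipferl knockout will be accepted only after replicated sequencing shows more Rsp small RNAs in testes of the scored genotype. Ovary data and RT-qPCR cannot establish this. Because other repeats also respond, the knockout is supporting evidence only.

5. We will check each haplotype for Rsp RNA depletion against a non-driver with matched repeat copy number, since non-depleting drivers may be indifferent to supplementation.

Haplotypes weakened only after excision, with agreement from step 4, will be classed as sensitive and probably masked earlier. Those unaffected despite confirmed marker-free overexpression become mapping candidates, described as resistant at this dose.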